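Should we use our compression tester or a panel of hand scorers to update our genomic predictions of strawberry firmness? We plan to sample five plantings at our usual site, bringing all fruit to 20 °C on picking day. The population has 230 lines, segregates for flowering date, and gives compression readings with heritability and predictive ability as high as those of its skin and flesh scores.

Afternoon heat softening the fruit would be most people's concern, but you are equalising temperature.

What gave me pause is that one reading stands for several tissues. When only one part of a sample varies, the others can drown it out. A thawed ball of cartilage cells, for instance, can lose its whole surface layer and still show high overall viability. Something similar may explain why strawberry compression readings can carry much less genetic signal than separate nine-point hand scores for skin and flesh.

For blending to hurt your predictions, however, it must cost you inherited variation, which would appear as poorer heritability or predictive ability. In your population the tester equals the scorers on both. Mere correlation between the methods would not have persuaded me, but this is exactly the condition under which hand scoring can be dropped. Use the tester.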